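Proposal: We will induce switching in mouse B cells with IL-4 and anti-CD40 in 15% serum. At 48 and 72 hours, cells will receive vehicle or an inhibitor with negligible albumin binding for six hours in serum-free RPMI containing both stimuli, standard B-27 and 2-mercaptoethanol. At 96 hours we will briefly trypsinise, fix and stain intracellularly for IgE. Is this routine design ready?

Review: IgE captured on surface receptors often raises fears of false positives, but the trypsin removes it. I looked harder at the move to a defined medium, since replacing a complex ingredient can drop a component that nobody knew was needed, depressing the response. In this assay that component is glucocorticoid, and two six-hour gaps in its supply lower IgE with little change in IgG1.

Your medium leaves no such gap. Standard B-27 contains corticosterone and fully maintains IgE switching through serum-free periods of this length. Its usual drawback, albumin that soaks up drugs, doesn't matter for your inhibitor. Proceed as proposed, with the same medium for inhibitor and vehicle and no further steroid.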